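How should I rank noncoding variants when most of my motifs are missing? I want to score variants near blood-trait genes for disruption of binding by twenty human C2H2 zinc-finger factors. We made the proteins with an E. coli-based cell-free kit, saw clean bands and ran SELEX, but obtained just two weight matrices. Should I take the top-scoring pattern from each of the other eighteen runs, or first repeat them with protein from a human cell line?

Remake the eighteen proteins in wheat germ extract before you score anything. The top pattern from an unenriched run may be noise or amplification bias, and your variant rankings would inherit it.

Your yield is ordinary for bacterial translation, which gives motifs for around a tenth of these factors. Human lysate sounds like the natural upgrade, but expect only about a sixth to work, compared with a half from wheat germ. These are rough guides, because source effects are hard to separate from construct and protocol differences. Clean bands do not improve your odds, since failed preparations usually have them too.

Use an SP6 vector with N-terminal eGFP, trying both full-length and array-only versions of large factors. Allow 5 µL of coupled transcription-translation reaction per selection per cycle, capture on anti-GFP beads and select in zinc-supplemented buffer. Include your two successes as controls.

Score variants only with matrices confirmed by another assay or a replicate. Keep multiple confirmed motifs for a factor, because different fingers can recognize different sites. Try lysate for the remaining failures, and report unresolved factors as unscored.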